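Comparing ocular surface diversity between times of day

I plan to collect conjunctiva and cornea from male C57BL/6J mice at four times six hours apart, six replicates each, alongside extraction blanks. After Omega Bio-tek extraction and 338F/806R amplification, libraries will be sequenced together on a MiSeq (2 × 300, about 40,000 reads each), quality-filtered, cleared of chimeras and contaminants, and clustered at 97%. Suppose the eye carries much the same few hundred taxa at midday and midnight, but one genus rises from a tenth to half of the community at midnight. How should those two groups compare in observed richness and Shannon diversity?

Richness counts the taxa detected, while Shannon diversity also reflects evenness. Could the dominant genus crowd others below detection? At 40,000 reads, the remaining taxa share about 36,000 at midday and 20,000 at midnight. A taxon at 0.1% falls from roughly 40 reads to 22, and even one at 0.02% still yields about four. With only a few hundred taxa, that depth is ample, allowing for moderate filtering losses, and only the very rarest will drop out. Evenness, however, falls sharply when one genus takes half the community.

Observed richness should therefore be about the same at both times, while Shannon diversity should be clearly lower at midnight.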